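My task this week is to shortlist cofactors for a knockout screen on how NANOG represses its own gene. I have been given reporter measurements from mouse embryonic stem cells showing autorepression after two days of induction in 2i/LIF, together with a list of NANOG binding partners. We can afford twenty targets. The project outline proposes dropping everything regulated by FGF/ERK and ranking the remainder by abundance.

The shortlist depends on that first cut, which assumes ERK was off in 2i. Yet with CHIR99021 in the medium, ERK phosphorylation resumes roughly 8 hours after a feed despite 1 µM PD0325901, even without extra NANOG. PD alone in serum/LIF holds it down and eliminates autorepression. I could be discarding my best candidates.

Before ordering guides, I will give the line two passages in serum/LIF containing PD alone, with untreated, CHIR-only and 2i cultures for comparison. After checking induction, I will compute 1 − (induced/uninduced) for each medium at 48 hours, from background-subtracted reporter medians in biological triplicate. Since other groups' findings are inconsistent, I also need pERK and total ERK blots covering early and late hours after every feed, with PD and 2i side by side.

If repression is lost only where ERK stays suppressed, ERK-regulated partners move up the list. I would confirm with 2 µM SU5402 without CHIR and include Fgfr2 as a positive control in the screen. The proposed cut is defensible only if repression survives two full days of verified suppression.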